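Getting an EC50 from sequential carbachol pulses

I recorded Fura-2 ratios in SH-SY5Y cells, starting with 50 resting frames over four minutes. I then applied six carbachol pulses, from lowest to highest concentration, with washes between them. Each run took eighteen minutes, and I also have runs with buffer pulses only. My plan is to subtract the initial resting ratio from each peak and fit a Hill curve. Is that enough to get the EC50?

Check the resting trend first, because concentration increases with time in your design. The 340 and 380 nm signals need not fade equally, and the resulting ratio drift can masquerade as dose dependence, distorting the curve's top and its EC50.

Using the field-averaged, background-subtracted ratio, fit D(t) = a·exp(−bt) to the quiet frames before the first pulse, with either sign allowed for b. Do not include the washes or closing frames, where calcium may still be elevated.

Unless the projected change is trivial against your smallest peak, calculate Rc(t) = R(t)·D(0)/D(t) for every cell throughout the run. Take each cell's pre-stimulus mean of Rc, rejecting points outside two standard deviations, and subtract it. These corrected peak heights go into the Hill fit.

Eighteen minutes is a long reach from four minutes of baseline. Process the buffer runs identically to see whether they stay flat, and recompute the EC50 at both ends of b's uncertainty range. Receptor desensitization is a separate issue that this will not fix.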